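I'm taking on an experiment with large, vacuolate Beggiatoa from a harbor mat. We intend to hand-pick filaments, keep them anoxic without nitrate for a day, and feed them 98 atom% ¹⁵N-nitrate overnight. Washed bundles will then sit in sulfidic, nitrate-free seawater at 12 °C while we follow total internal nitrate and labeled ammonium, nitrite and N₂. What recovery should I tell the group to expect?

My first thought is nearly 100%, since we cover the likely products. But that treats a storage compartment as if it had the composition of its latest feed. Any stock that turns over slowly retains earlier supplies, and the larger it is relative to the new delivery, the more it dilutes the label.

These filaments will arrive with concentrated harbor nitrate in their vacuoles, and I have no evidence that a day will clear it. Whatever remains will contribute to the nitrate loss without contributing labeled products. Even if we captured everything, apparent recovery would only be about equal to the labeled share of the store. The group might blame burst filaments or an unknown product.

Diatoms that are starved and reloaded can end up roughly half labeled. That figure rests on little evidence and belongs to another organism, so I'll say that I suspect a substantial shortfall and can't yet give its size.

To get the number, I'll set aside at least three washed bundles as incubation starts, break them by repeated freezing and thawing, and correct for nitrate in the adhering seawater. ¹⁵N-nitrate over total nitrate in those extracts gives f, which is also my forecast for raw recovery. I'll divide each product's excess ¹⁵N by f before discussing any gap. If our list of products is complete, the corrected sum should match the nitrate consumed, within error.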